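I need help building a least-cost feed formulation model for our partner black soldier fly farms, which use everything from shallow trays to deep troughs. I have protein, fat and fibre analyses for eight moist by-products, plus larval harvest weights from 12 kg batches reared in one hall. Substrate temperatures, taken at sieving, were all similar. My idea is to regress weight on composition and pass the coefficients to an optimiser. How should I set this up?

Each of your weights arose from a feed's nutrients and the conditions that developed inside it. By-products self-heat, some early and some late, so batches that match at sieving may have differed by upwards of 20 °C. Your regression could assign heat damage to fibre, or a warmth benefit to protein. The optimiser would then export those errors to farms whose containers heat differently.

Treat the present coefficients as provisional, and proceed in this order.

1. Rerun the ingredients in replicate, logging every batch's core temperature from loading to sieving. Record pH and sample weights daily.
2. Compare the size, timing and length of the peaks against growth. If the histories are alike, go on to the regression.
3. If they are unlike, rear each ingredient with and without cooling at constant ration, moisture and density. Check that the cooled profiles coincide, and fit composition to those batches. Merely adding a temperature term is unreliable, especially if a single ingredient runs hot.
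4. Validate the proposed blends at each farm's depth and aeration, where self-heating will count toward real yield.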